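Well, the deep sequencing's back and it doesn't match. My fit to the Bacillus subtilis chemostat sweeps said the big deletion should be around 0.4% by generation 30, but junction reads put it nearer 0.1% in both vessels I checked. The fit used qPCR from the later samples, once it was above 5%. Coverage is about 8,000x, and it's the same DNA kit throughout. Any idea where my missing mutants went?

My best bet is that they were never there, and the fit overestimates the early frequency. Check the read counting first, though, because that's cheap. You expected roughly 32 reads and got about 8, which is too large a gap for sampling noise in both vessels.

1. The backward extrapolation may be off. Data above 5% constrain the early phase poorly, and underestimating s by 0.035 over 40 generations gives a fourfold excess. Competing beneficial lineages can do this by slowing the later sweep. See whether the prediction interval at generation 30 includes 0.1%, then refit without the plateau or with a competing lineage.

2. The pipeline may be losing junction reads. They need enough sequence on both sides to align, so some get clipped or discarded, especially if the breakpoints lie in repeats. Remap to a reference containing the deletion junction, and compare against reads spanning the intact boundaries, using the same overhang rule. Average the two boundaries, since summing them halves your estimate.

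3. The assays may be measuring different things. A qPCR inside the deleted region pools all deletions that remove its target, whereas one junction reports just one version, so search for other breakpoints. An efficiency or calibration error could also inflate the qPCR values, particularly if you're measuring a small loss of signal. Known mixtures will let you correct that.

The quickest experiment to separate these is to sequence a later DNA sample that qPCR put at 30 to 50%. If the methods agree there, the extrapolation is the likely culprit. If junction reads are still fourfold low, run both assays on deletion clone DNA mixed with ancestor at 1, 10 and 50% to see which is biased.

If it stays ambiguous, use junction digital PCR on the early samples. Once you trust the early counts, add them to the fit with binomial error, and hold off quoting the formation rate until then, as it could drop substantially.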